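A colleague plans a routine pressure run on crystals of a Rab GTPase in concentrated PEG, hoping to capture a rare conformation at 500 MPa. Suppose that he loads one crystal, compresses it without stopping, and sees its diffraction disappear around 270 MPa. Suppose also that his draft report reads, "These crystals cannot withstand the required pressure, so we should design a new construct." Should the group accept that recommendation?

The recommendation is premature. Ordinary compression was the right opening move, but it shows only how one crystal fared on one path.

Pressure history can change the outcome. A crystal form of H-Ras in concentrated PEG goes blank when pushed continuously through its transition, yet gives good patterns beyond it when first rested overnight at a much lower pressure. That behavior remains unexplained. Rab belongs to the same superfamily, but different packing or a different medium might change the response, so he cannot count on the same rescue.

He should first repeat the normal run to see whether the loss is reproducible. If it is, he should bring a fresh crystal to about 180 MPa, taking two-thirds of the failure pressure as an initial guess. He should leave it until the next day and then advance to 500 MPa.

Usable diffraction would justify building that night into his beamtime. Another failure would point him toward a far slower ramp, another medium or another crystal form. The group should postpone the new construct until he has made these checks.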